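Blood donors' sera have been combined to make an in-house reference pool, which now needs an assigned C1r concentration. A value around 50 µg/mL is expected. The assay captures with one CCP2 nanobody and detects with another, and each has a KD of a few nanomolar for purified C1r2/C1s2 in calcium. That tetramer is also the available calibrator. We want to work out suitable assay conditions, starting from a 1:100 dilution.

Begin with the amount: 50 µg/mL divided by 100 leaves 500 ng/mL, ordinarily ample for an ELISA. However, the plate counts only C1r that both binders can reach. Nearly all the pool's C1r starts within C1, whose assembly probably obstructs those sites. The quoted affinities describe single binders without C1q, so they cannot predict this signal.

It follows that C1 must come apart. Mass action might suggest that dilution will achieve this, but such calculations assume that the constants apply and equilibrium is reached. In practice, wells can remain blank at 1:100.

Assembly requires calcium, which gives us direct control. Make every dilution of pool and calibrator in PBS, 0.05% Tween-20 and 0.5% BSA supplemented with **5 mM EDTA**, leaving calcium out. After two hours of capture at 37 °C, wash and detect. Then calculate:

Serum C1r = interpolated tetramer mass concentration × 0.52 × dilution factor.

This equation assumes full release, which has not been established. Before assigning a value, verify that EDTA raises the pool's signal, that additional EDTA changes nothing, and that successive dilutions yield the same answer.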